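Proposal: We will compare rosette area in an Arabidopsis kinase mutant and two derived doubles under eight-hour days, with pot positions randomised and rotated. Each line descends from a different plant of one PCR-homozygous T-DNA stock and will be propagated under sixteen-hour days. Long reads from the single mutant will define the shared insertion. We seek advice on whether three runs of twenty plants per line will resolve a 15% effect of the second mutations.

Review: Uneven chamber lighting is the customary objection, and randomisation with rotation deals with it.

My concern is that each genotype has its own founder, while one genotype supplies the structural evidence for all. Anything unnoticed that becomes fixed in a lineage is repeated in every replicate. More plants then sharpen the estimate of a difference between lineages without revealing what causes it.

If one double carries a growth-reducing duplication beside the kinase insertion, all three runs could agree on a deficit, and it would be wrongly assigned to the second mutation. The same duplication in the single could mask a real effect. Healthy plants under sixteen-hour days would exclude neither possibility.

Lines from one PCR-homozygous stock can differ by a large rearrangement right beside their shared T-DNA, probably because the stock holds several versions with identical bands. The evidence comes from one locus, so the frequency is unknown, but the single mutant's sequence cannot vouch for the doubles.

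I would settle replication only after obtaining long reads from all three lines, in the experimental seed generation. Assemble each locus separately and inspect depth over several hundred kilobases on both sides, since a duplication longer than the reads can leave normal-looking flanks. A block at 1.5 or 2 times the genome median indicates a heterozygous or homozygous duplication. Meanwhile, score parental plants individually under eight-hour days for distinct size classes. Then calculate sample size from the variance of lines whose structures match.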